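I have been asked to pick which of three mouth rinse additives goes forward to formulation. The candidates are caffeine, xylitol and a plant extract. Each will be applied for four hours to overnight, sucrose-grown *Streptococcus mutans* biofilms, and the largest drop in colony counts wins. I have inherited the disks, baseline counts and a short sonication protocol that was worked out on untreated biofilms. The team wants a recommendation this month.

My first instinct is to reuse that protocol, but it could reward toughening as though it were killing. Caffeine and xylitol can make these biofilms resist sonication, apparently through a lectin that ties cells to glucan, and each surviving clump yields just one colony.

So I'll try 4, 8, 12 and 16 cycles on every condition, including the unfamiliar extract, and measure microscopically how much cell area remains in objects larger than pairs. Everything then gets the shortest routine that disperses the toughest group, provided control viability holds. Only then will I rank the additives.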